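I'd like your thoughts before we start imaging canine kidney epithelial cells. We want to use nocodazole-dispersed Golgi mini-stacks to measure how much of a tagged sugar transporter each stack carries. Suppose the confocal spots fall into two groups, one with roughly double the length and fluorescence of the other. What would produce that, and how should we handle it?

The larger spots might each contain two stacks. Nocodazole can leave such pairs in cultured endothelial cells, but labs have reported mixed results, and you would need to verify it in your kidney line. Even in endothelium, it isn't settled whether pairs have a stable link or are briefly adjacent. Large single stacks are another candidate, and blur can add length.

Any pairs counted as one will give you too few stacks and too much transporter in each. Start by plotting unbinned length against integrated signal, with beads as a blur reference. Then look at spots from both groups by super-resolution or electron microscopy.

If the larger ones prove to be pairs, calibrate the single-stack length l in your cells. Try scoring each spot of length L as max(1, round(L/l)), and divide the cell's total spot signal by the summed scores. This hasn't been shown to be accurate, so compare it with the small spots alone and test other values of l and the threshold. Without confirmed pairs, report transporter per object and apply no factor.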